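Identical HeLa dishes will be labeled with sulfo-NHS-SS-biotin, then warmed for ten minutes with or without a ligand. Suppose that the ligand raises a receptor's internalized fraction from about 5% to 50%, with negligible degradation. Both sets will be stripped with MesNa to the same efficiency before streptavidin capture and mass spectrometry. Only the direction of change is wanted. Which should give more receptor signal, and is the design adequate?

The assay reads what persists after an unwanted pool is removed, so incomplete removal inflates the reading. Surface biotin that escapes MesNa can be counted as internalized receptor, especially when uptake is low. Residuals vary between laboratories, and anyone reporting absolute uptake or a fold change should check their own with never-warmed, stripped cells.

To reverse this comparison, though, leftover label would have to favor the untreated dishes enough to outweigh their lower uptake. Starting label and stripping efficiency are equal. With a surviving fraction r, the difference in signal is (0.50 − 0.05)(1 − r), which stays positive whenever stripping works at all.

The ligand-treated dishes should give clearly more signal. The design answers the question as it stands, with no masking step.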